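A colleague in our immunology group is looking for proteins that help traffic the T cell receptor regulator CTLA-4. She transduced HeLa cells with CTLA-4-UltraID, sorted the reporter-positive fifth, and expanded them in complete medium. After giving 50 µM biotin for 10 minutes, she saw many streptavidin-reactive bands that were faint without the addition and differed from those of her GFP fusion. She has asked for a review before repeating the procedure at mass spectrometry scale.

Her conditions are appropriate, and she should scale up with them.

The thing to check in a project like this is which cells do the labeling. Primary human T cells that have been activated and expanded can show nothing after a 10-minute pulse at 50 µM. For those cells, the starting point is 500 µM for 16 hours, or around 2 hours when timing matters, in their usual biotin-containing medium. Her construct is in HeLa cells, however, and her blot already shows that the short pulse works. Going overnight would sacrifice time resolution and might increase background.

The full experiment should run as follows.

1. Grow the bait, GFP-UltraID and untransduced cells to similar density in the same complete medium. Confirm that the two fusions are expressed comparably and that tagged CTLA-4 localizes as expected.

2. Set up at least three independent replicates, including dishes that will receive no extra biotin.

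3. Add biotin to 50 µM and incubate for 10 minutes at 37°C, staggering the dishes so that each gets the same exposure.

4. Move the dishes onto ice and rinse several times with cold PBS. Leftover biotin would compete with labeled proteins during capture.

5. Lyse the cells, save some input, and check by blot that the larger batch resembles the first attempt.

6. Incubate equal quantities of protein with streptavidin beads, wash stringently, digest, and submit the peptides.

7. Rank proteins by enrichment over the controls. Look for established partners, such as subunits of the AP-2 adaptor complex, and favor hits that appear consistently.

The resulting list will describe the surroundings of CTLA-4 in HeLa cells, which lack some lymphocyte proteins. She should say so when reporting it, but this calls for no change to her pulse.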